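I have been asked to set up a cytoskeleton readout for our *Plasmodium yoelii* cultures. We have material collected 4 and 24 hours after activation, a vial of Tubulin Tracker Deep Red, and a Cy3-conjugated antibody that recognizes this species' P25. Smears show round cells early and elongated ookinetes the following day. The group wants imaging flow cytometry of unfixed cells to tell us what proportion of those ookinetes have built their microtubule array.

A cell lights up only if the probe can reach its microtubules. In *P. berghei*, this probe labels intact 4-hour zygotes but barely labels intact 24-hour ookinetes, apparently because of an entry barrier. If *P. yoelii* behaves similarly, direct staining would have me scoring complete arrays as absent. Support is thin and labs disagree even for *P. berghei*, so I must test our species myself.

My buffer will be PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. After breaking up clumps through a 26-gauge needle, I will split the ookinetes. One half gets the step that matters most, which is 2 minutes in 250 µg/mL L-α-lysophosphatidylcholine in that buffer, followed by a buffer wash. The other half stays intact. The early cells should need no treatment, though I will verify that too.

Everything then spends 45 minutes at room temperature in buffer containing 1:2000 Tubulin Tracker and the P25 antibody. I will resuspend in Dulbecco's PBS without calcium or magnesium, pass the cells through 40 µm mesh and run them. My gates will use P25 followed by circularity and aspect ratio, so that dark ookinetes stay in the count. I cannot assume that round positives are zygotes, since unfertilized females also carry P25.

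A fluorescent periphery seen only after treatment would suggest the same barrier exists here. If hardly any cells show it, I will adjust dose and time, settling on the gentlest combination that labels them without distorting them.

Even then, I expect partial labeling. I can report the percentage labeled, but the percentage possessing an array needs fixed-cell immunofluorescence or electron microscopy. Between stages I will compare patterns only, and I will make no claim that treated cells remain alive or motile.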